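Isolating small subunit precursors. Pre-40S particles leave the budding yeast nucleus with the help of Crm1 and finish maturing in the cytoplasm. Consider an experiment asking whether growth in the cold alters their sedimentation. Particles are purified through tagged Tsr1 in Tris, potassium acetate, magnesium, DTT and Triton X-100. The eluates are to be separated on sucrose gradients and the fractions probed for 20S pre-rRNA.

Buffer choice depends on which interaction must survive. Pulldowns of Crm1 itself can lose all pre-ribosomes in this mixture, and are better done in phosphate/NaCl containing EDTA, fluoride, vanadate and NP-40. Tsr1, however, is an assembly factor bound directly to the particle, so capture does not require the exportin to remain attached. The standard buffer is correct. Purify as usual, confirm 20S enrichment over an untagged strain, and compare the gradient profiles. Keep magnesium throughout, because EDTA could disturb the very structures whose sedimentation is being measured.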